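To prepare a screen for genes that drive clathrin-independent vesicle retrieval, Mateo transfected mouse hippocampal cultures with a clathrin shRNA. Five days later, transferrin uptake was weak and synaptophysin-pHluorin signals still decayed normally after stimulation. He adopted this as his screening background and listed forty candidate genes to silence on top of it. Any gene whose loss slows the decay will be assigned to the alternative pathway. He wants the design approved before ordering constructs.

Hold the order until retrieval has been plotted against measured residual clathrin. The screen assumes that clathrin no longer supports retrieval in this background, which weak transferrin uptake cannot establish. A quarter of normal clathrin can sustain nearly normal retrieval after uptake has largely failed, yet an eighth leaves retrieval severalfold slower, even at body temperature. Near that edge, Mateo's hits could simply be clathrin's own helpers.

He should extend the knockdown to 90% loss or beyond, testing daily once loss nears 70%. Residual clathrin is the background-subtracted staining of transfected somata divided by that of untransfected neighbors. At each point he should measure uptake and the initial decay slope of (F − baseline)/(peak − baseline), then plot both against that ratio.

If retrieval collapses, he should confirm rescue by shRNA-resistant clathrin, acid quenching of the lingering signal, and unchanged levels of other endocytic proteins, then rethink the screen. If it persists, he can screen at the deepest depletion, stating what remains. Published findings are mixed, so this pilot is how he learns what holds in his cultures.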